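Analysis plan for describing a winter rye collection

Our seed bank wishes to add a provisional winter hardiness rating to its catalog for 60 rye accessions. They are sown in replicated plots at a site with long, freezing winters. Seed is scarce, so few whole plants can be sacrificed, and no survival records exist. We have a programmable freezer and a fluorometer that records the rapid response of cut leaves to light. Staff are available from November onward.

**Timing.** We will collect in late winter, once the plots have endured weeks of frost and before they resume growth. November would be easier, but in wheat and triticale, newly hardened leaves give a weak indication of survival. We assume that rye, another very hardy cereal, behaves similarly.

**Assay.** About ten leaves without visible injury will be gathered across each accession's plots and bagged with ice. They will be cooled in the dark from 0 to −18 °C, held for four hours and warmed to 2 °C, with both ramps at 1.5 °C per hour. Following 30 minutes of dark adaptation at room temperature, a saturating pulse will provide Fo, F300 at 300 µs, FJ at 2 ms and Fm.

**Variables.** With φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo), our four outcomes are defined as follows.

- Trapping is φPo × Fo.
- Electron transport is φPo × (1 − VJ) × Fo.
- The two reaction-center densities are φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm.

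**Acceptance.** Using accession means within each date, we will require all four outcomes to correlate negatively with dissipation, defined as Fo minus trapping. Any positive sign will be read as possible insufficient acclimation and will trigger a later collection. In accepted runs, we also expect strong positive correlations with electron transport per center, (Mo/VJ)(1 − VJ). If these are missing, we will flag possible field injury but retain the run.

**Rating.** Accessions will be ranked on each outcome, with consistently high values rated hardiest. Fv/Fm is less reliable and will not determine ratings.

**Validation.** The acceptance rules were developed in hindsight, and their transfer to rye is uncertain. Before publishing, we will freeze whole plants from a few high, middle and low accessions and compare their regrowth with the ratings.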